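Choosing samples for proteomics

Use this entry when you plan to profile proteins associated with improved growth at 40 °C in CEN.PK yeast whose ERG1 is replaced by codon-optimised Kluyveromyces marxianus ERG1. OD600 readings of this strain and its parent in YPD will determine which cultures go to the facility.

Each density reading comes from a culture with a particular history in the heat. After leaving 30 °C, these strains reach indistinguishable 24-hour densities for two daily passages, so next-day samples precede the engineered strain's lead, which begins in the third.

1. Start five colony-derived cultures per strain at OD600 0.1 and 40 °C, for independent replication.
2. Read and reseed them at 0.1 in fresh YPD every 24 hours, so that passages are comparable.
3. Continue for about seven passages, to let growth stabilise.
4. Confirm the lead, then harvest both strains together.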